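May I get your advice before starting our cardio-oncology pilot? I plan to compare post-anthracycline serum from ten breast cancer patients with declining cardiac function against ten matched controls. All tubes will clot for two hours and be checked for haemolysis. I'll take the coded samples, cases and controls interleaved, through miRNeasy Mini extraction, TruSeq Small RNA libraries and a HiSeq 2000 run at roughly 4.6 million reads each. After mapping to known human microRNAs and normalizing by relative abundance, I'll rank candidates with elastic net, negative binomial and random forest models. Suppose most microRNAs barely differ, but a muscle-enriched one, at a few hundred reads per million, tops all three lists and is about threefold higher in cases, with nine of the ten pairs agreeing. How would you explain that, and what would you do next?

I first wonder whether the processing could manufacture a threefold difference. Phenol extraction and silica columns recover some microRNAs better than others, and TruSeq ligation and PCR favour certain sequences, sometimes greatly. But the same sequence meets the same bias in every tube, so with coded, interleaved samples it should largely cancel between groups. A few hundred reads per million gives roughly a hundred to a thousand counts, depending on the mapped fraction, which puts counting noise at about ten percent or less. Relative normalization could mislead if a dominant microRNA shifted, but then most others would move together, and they barely differ.

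Next I consider the two hours in the tube, during which platelets and other blood cells can release microRNAs. Clotting time is equal and haemolysis is checked, and a blood-cell contribution large enough to matter should raise a whole set of familiar species. I would check the candidate's identity, since miR-486 is plentiful in both muscle and red cells, but an isolated rise at this modest abundance fits that artefact poorly.

That leaves the tissue of origin. Anthracyclines can affect skeletal muscle too, and miR-1 and miR-133 occur in both muscle types. Matching on treatment makes this less persuasive than a cardiac source, although sicker patients could have more wasting. It would alter the interpretation while leaving the serum difference intact.

I would read this as a real increase in circulating levels, most plausibly from stressed or injured cardiomyocytes. The nine concordant pairs are encouraging, though the three models share the same data and are not independent confirmations. I would confirm it by RT-qPCR or digital PCR with a spike-in and stable endogenous references, and compare it with troponin, creatine kinase and the change in ejection fraction. Then I would test that one prespecified candidate in an independent cohort with pretreatment and serial samples, to learn whether it rises before function declines.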